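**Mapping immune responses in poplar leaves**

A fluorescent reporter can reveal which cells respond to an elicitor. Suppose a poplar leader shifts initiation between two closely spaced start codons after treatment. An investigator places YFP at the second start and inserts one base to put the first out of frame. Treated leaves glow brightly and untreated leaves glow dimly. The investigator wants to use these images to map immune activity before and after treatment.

A map drawn now could mistake reporter leak for resting immunity. Ribosomes that scan past the first start make YFP despite the frameshift. Rebuild the full-length leader with both a strong Kozak context at the first start and about 15 extra nucleotides between the starts, keeping the gap indivisible by three. Either change alone can leave a glow, whereas together they can suppress it and still allow induction. Because this guidance rests on one leader, compare the old and new reporters under mock and elicitor treatment before mapping.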